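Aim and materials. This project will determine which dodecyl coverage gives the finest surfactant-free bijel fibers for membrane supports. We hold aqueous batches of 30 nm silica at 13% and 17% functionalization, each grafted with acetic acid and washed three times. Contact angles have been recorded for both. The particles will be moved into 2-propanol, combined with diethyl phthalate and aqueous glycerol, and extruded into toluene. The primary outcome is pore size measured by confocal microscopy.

Pore size in these fibers depends strongly on the particles' last aqueous pH, which remains near 3 after three washes. Raising it to 7–8 increases ionization and refines domains roughly tenfold, contrary to what adsorption barriers would imply. Comparing coverages as washed could therefore wrongly reject both batches.

We will treat pH as a separate factor. Each batch will be divided into an unadjusted control and portions brought to measured pH 7 and 8 with 0.1 M NaOH. All will then undergo two exchanges into 2-propanol and be cast at 16 wt% particles in the same near-critical mixture.

Particle size and electrophoretic mobility in alcohol will serve to check for good dispersion and a modest negative shift. Contact angles will not guide selection, because they are nearly insensitive to this treatment.

We will report pore size against radial position for every combination, listing large water cavities separately. A condition will qualify only if both core and rim are sub-micrometer. As the mechanism remains unproven, we will not extrapolate to higher pH or other formulations.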